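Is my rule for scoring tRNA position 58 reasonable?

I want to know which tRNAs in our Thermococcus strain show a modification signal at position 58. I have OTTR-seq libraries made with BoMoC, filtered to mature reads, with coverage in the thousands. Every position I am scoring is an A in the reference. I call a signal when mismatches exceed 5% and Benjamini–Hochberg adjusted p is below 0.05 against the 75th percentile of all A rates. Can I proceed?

A flat 5% cutoff with a significance test is the usual rule, and its weakness is overcalling at G and C. Those bases often exceed 5% without being modified, and deep coverage makes their noisier sites significant, so they need a 10% cutoff. You are scoring only reference A, where background is lower and 5% is the appropriate starting value. Go ahead as planned.

For each tRNA, divide the non-A count at position 58 by coverage and apply your two criteria. Report sites meeting both as high-confidence, and note any significant ones at or below 5% as weaker candidates. Since the cutoff is empirical, a quick log-scale plot of all your A rates is a sensible check that most background lies under it.

Do not discard a signal at 58 merely because 57 is also strong, as m¹I57 and m¹A58 can occur together. Describe your positives as consistent with m¹A58, because rates alone rarely establish chemistry. Describe the negatives as having no detected signal, which leaves room for low levels of modification.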